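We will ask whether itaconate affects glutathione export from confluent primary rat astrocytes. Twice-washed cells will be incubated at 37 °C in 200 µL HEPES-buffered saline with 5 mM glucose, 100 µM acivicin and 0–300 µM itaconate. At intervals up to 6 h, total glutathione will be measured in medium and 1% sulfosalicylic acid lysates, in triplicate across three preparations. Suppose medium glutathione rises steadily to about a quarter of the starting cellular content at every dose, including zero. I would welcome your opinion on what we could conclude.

Glutathione in the medium could come from damaged cells as well as from transport, and the zero-dose wells would share any damage caused by washing or six hours in saline. To explain your whole signal, though, roughly a quarter of the cells would have to release their contents, at a steady rate and regardless of dose. Confluent astrocytes generally tolerate this period in glucose-containing saline well, and washing injury would tend to give an early jump. A steady release of about 4% per hour is quite compatible with their normal, largely Mrp1-mediated export, with acivicin preventing breakdown by gamma-glutamyl transpeptidase. Leakage is thus unlikely to dominate, and an endpoint LDH measurement would readily confirm that.

The other thing that might not cancel is recovery, since only treated wells contain itaconate, which could conjugate glutathione and hide it from the assay. However, itaconate is a dianion at this pH and a weak electrophile, much less reactive than its dimethyl ester. To conceal increased export, the loss would also have to match that increase at every dose and time, which is implausible. Medium and acid lysate may respond differently in the assay, so each needs matching standards, but a mismatch would shift the figure of one quarter without flattening a dose response. Likewise, 300 µM itaconate should barely alter the pH of ordinary HEPES saline.

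I would conclude that extracellular itaconate up to 300 µM has no detectable effect on basal glutathione export over six hours under these conditions. Report the rates with confidence intervals, alongside the cellular values and the sum of cells plus medium, which should stay near the starting amount. The conclusion concerns total glutathione and added itaconate. Because uptake may be limited, it doesn't extend to high intracellular concentrations or to the membrane-permeant esters.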